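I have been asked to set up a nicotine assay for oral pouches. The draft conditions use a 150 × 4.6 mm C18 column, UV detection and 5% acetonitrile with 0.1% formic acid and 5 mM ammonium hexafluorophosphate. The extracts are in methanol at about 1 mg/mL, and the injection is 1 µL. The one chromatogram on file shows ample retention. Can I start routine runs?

Not yet, because retention here depends on a dilute chaotropic anion. Even this methanol plug, below 0.1% of the void volume, can distort the peak differently each run, so one chromatogram proves little. I will raise the salt to 20 mM in the aqueous component and prepare samples in mobile phase where possible. If both low salt and methanol must stay, I will inject 0.5 µL. The evidence is narrow and the safe salt threshold is unknown, so I will overlay six injections of my strongest extract, comparing shoulders, widths and tailing.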